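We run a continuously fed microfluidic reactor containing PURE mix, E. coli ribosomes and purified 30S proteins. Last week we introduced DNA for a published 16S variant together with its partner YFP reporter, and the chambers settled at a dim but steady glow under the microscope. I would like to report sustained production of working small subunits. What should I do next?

That glow sums translation by new subunits and native ribosomes. The native share varies between labs, from undetectable to about 10% of normal expression, so measure yours. Without 16S DNA, divide this reporter's output by a normal reporter's, correcting both for blank fluorescence. If it leaks, try complementing both the standard strong Shine–Dalgarno sequence and the 16S anti-Shine–Dalgarno, preserving spacing and supplying bS1. Leak can drop to background, about 2%, improving discrimination, but retest it. New subunits may read other messages, provided native ribosomes ignore the reporter.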